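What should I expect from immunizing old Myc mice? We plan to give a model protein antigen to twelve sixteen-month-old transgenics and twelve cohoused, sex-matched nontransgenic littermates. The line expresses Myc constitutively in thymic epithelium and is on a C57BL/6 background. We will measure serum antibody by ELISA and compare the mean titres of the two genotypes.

Best answer: People will warn you that old mice differ in microbial history, but cohoused littermates take care of that comparison.

The more interesting issue is letting a group label stand for a response. If only some members actually change, the remainder pull the average back toward no effect. That happens when Myc is switched on in an already aged thymus. Roughly two thirds of mice fail to regrow it, despite good reporter expression, so those experiments need at least three times the animals and classification by calibrated ultrasound before challenge.

But that problem depends on a shrunken organ having to grow back. Your line expresses Myc constitutively, which prevents the shrinkage in the first place, and it doesn't require screening.

Expect large thymi across your transgenics and probably better antibody responses than in littermates, although the margin for your antigen remains to be measured. Keep your twelve per group, immunize them all, and compare by genotype.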